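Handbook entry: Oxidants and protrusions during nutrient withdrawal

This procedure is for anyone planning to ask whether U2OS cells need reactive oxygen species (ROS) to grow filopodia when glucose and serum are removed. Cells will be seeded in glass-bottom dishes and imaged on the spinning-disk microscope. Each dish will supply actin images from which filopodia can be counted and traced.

1. Choose catalase as the inhibitor, and leave propyl gallate out. Although this response depends on H₂O₂, 20 µM propyl gallate pushes filopodia number above the starved level, inviting a false rejection of ROS involvement.
2. Label actin with LifeAct so that thin protrusions are visible.
3. Rinse the dishes to be starved twice with PBS to clear residual nutrients. Incubate for two hours in glucose-free DMEM containing 20 mM HEPES and 5 mg/mL BSA, with or without 60 µg/mL catalase. This pair answers the main question.
4. Include a starved dish with heat-inactivated catalase to account for added protein, and one with glucose restored to distinguish glucose loss from serum loss.
5. Treat fed cells with 0.2 mM H₂O₂ for two hours, beside an untreated fed dish. Peroxide reproduces the response without starvation.
6. Record number and length separately, since either can move alone.
7. Expect active catalase to suppress formation strongly. Report that suppression, together with induction in fed cells, as your evidence for H₂O₂ dependence.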